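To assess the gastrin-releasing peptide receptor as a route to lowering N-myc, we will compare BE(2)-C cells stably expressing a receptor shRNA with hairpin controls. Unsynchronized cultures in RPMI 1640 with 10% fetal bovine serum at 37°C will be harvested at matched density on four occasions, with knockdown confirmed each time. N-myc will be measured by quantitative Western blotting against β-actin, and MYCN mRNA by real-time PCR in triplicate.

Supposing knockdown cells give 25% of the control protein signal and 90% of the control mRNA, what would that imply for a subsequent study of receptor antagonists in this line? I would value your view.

That result would justify testing antagonists, with N-myc protein as the primary endpoint. A study relying on MYCN mRNA could miss the effect entirely.

Protein has fallen fourfold, whereas a 10% change in mRNA is only about 0.15 of a PCR cycle and lies within ordinary assay variation. This points to reduced translation or faster degradation. A plausible route is weaker PI3K–AKT signalling, which frees GSK3β to promote N-myc turnover, although these measurements would not establish that mechanism.

Because the cultures are unsynchronized, I considered whether a shift in cell-cycle distribution could explain the loss. It would take both a drastic redistribution and a very large difference in N-myc between phases to lower the average by 75%. That is unlikely in lines that keep growing in full serum and are harvested at matched density, so synchronization is unnecessary.

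For the antagonist study, treat parental cells with a dose series alongside vehicle controls, and confirm blockade of a GRP-evoked response. N-myc normally turns over in well under a few hours, so sample at roughly 2–8 hours as well as at 24–72 hours. Keep mRNA as a secondary measurement, and use a cycloheximide chase if protein falls. The 75% reduction should not be taken as a forecast of drug effect, since brief blockade of ligand binding differs from prolonged receptor depletion. A dose-dependent protein decrease with steady mRNA would provide independent support for the target.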